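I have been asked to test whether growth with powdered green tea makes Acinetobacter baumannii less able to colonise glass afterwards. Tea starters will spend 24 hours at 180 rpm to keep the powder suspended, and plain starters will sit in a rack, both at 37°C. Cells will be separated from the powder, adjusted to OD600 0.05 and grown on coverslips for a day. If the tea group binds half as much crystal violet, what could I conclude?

My groups are treated alike during the test, but differ in two ways beforehand. Living things bring their recent circumstances with them, even ones chosen purely for convenience. I remember that mice housed alone before watching others learn to fear a tone go on to learn that fear less well themselves than mice kept with cagemates. The reason is unknown, but the housing shows up in the score.

My equivalent of housing is the shaker, which only the tea group experiences. Mice can't tell me the direction of its effect, but for this bacterium that is known, and it would flatter the tea. I could report an inhibitor that does nothing.

Shaken A. baumannii starters give much less 24-hour biofilm on glass than static ones, even at matched OD, probably because less quorum signal accumulates. A halving would therefore tell me nothing definite about tea. I'll switch to a filtered infusion and grow both groups without shaking, in identical tubes and volumes for 24 hours, with three independent cultures each. If the powder is essential, I'll shake both and accept a weaker control signal.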